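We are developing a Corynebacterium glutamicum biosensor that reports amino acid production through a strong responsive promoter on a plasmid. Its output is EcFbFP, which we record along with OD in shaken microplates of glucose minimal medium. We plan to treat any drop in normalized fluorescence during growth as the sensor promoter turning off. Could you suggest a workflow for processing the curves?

Each reading comes from protein that has been made, has bound flavin mononucleotide, and has so far escaped breakdown, all while growth dilutes it. Your promoter controls only the first of those events. In E. coli growing in minimal medium, strongly expressed EcFbFP can dim per unit biomass under constant promoter activity, through degradation and conceivably a lack of flavin. That evidence is narrow and doesn't cover your organism, so test for false "off" calls first.

1. Rebuild the sensor with iLOV, and make a YFP version in the same backbone and host.

2. Grow them aerobically in your medium at several levels of activation, including the highest.

3. Define c as fluorescence/OD less that of reporter-free cells. Within exponential growth, fit μ from ln(OD) and s from ln(c) against time. Net production is c(μ + s), so a true stop brings s to about −μ.

4. Accept a turn-off only when YFP confirms it. This is the deciding step. Use iLOV routinely under the conditions where the two versions track each other.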